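A student of fly behaviour would naturally assume that plain agar makes the fairest arena. Yet larvae stay on food containing Erwinia bacteria there, and flee the same food on nutrient agar. The bacteria probably need fresh nourishment to produce their warning cues.

A microbiologist might similarly trust diluted fecal extract as a natural home for gut bacteria. However, a marker of DNA synthesis barely labels them unless broth is mixed in, probably because the extract cannot support copying. Each result describes an organism on a particular diet, but is easily read as describing the organism itself.

**Worked case**

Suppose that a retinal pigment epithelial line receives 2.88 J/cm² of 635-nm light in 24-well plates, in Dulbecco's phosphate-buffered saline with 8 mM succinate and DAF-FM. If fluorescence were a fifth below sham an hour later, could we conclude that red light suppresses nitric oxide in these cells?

The succinate saline corresponds to the plain agar and the extract, so a general claim of suppression would mistake a feeding condition for a property of the cells.

Those examples only lose a signal, whereas here the substrate can also reverse it, by a mechanism not yet established. A fall of about 20% is expected with succinate, no change without fuel, and a rise of about 15% with pyruvate. Conclude only that the signal falls in succinate buffer. Then repeat with the default fuel, 8 mM sodium pyruvate, alongside succinate and no substrate, comparing each with its own foil-covered shams.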